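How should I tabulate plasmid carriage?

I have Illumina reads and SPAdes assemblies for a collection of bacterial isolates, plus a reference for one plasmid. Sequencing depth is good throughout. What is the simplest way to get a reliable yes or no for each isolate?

Most people would BLAST the contigs, then check the graph. That can miss carriers, because both come from the same simplification, and SPAdes can erase a whole plasmid from both despite having enough reads to build it.

For every negative, map the trimmed reads to the plasmid plus that isolate's assembly. Call it present if nearly all the plasmid is covered and its depth relative to the chromosome resembles that of confirmed carriers. If adequately deep reads give no plasmid-specific coverage, write "not detected in the reads". Until then, your count is a minimum.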